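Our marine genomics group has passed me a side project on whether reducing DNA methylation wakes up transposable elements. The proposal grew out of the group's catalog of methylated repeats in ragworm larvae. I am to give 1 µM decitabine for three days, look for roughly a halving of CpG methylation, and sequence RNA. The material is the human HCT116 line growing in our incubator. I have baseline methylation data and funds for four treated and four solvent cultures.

The cells receiving the drug are human HCT116 cells, a dividing mammalian line in which decitabine is a well-established demethylating agent. The ragworms only supplied the idea.

I would distrust this recipe if it were going onto invertebrate embryos. There, cytidine analogs can stop development while removing little methylation, and even related species respond differently. That would call for comparing several compounds, including zebularine and GSK-3484862, and sizing the work around whatever loss appeared. Here I am using the drug in a system where it is known to work, so a compound screen is unnecessary and a large drop is a fair expectation.

I'll go ahead as proposed. I'll seed four independent pairs sparsely enough to keep them dividing, and replace drug and solvent daily because decitabine breaks down in medium. At harvest I'll record viability and take DNA and RNA from each culture. After confirming the global drop, I'll compare repeat expression, keeping intergenic copies apart from those inside genes. I'll describe the changes as responses to decitabine, since it also damages DNA.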